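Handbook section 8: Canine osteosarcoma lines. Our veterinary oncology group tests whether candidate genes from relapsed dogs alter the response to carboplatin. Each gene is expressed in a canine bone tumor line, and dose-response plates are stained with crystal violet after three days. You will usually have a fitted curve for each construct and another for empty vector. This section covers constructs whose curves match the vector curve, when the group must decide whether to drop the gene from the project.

1. Test a longer exposure before dropping the gene. Run 72-hour and 120-hour plates side by side, with matched vector controls, in at least three independent experiments. Curves that coincide early can separate widely later, probably because carboplatin damage develops slowly and arrested cells still stain for days before dying. Close replicates share this bias, and a shift with another drug does not validate the carboplatin schedule.

2. Pilot 2,500 to 5,000 cells per well in 96-well plates. Untreated wells must keep growing through the last readout, because a plateau distorts the comparison. Fix a spare plate at dosing to record the starting signal.

3. Add lower concentrations, since longer treatment usually reduces the IC50. Empty wells at the top dose say little about delayed death further down.

4. Normalize each line to its own untreated wells at each time. Divide the construct IC50 by the vector IC50 within each experiment. Calculate the mean and confidence interval of the log ratios, then back-transform, so that the interval reflects variation between experiments.

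5. Compare GR = 2^[log(T/T0)/log(U/T0)] − 1, using the treated (T), untreated (U) and starting (T0) signals. A construct that merely slows growth can otherwise look resistant.

6. Confirm any ratio that changes with time by another endpoint, such as late PARP and caspase-3 cleavage. Colony formation after washout tests lasting survival, and a washout arm helps distinguish longer exposure from later reading.

7. Record the exposure time beside every ratio. If both pairs of curves overlap, enter "No effect was detectable across the durations tested."

The evidence for masking is narrow, and applying it to dog cells is an inference that these paired plates will test. Five days may not suit every line. Some differences do show by day three, so give priority to genes facing rejection on an early negative.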